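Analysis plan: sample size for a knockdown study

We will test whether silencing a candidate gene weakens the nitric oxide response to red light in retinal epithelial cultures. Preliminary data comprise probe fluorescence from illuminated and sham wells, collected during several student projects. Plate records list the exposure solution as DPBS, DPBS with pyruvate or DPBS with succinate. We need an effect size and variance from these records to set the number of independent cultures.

These readings arise from cells using whatever fuel their buffer supplies, which can determine the response's existence and direction. Expect roughly a 15% rise with pyruvate, nothing without substrate and a fall of about a fifth with succinate. Pooling could therefore cancel real effects.

We will calculate 100 × (illuminated − sham)/sham separately by buffer and reading time. The knockdown study will use 8 mM pyruvate, and only matching records will inform its sample size. Because these expectations rest on one cell line, we will first check all three buffers on one plate.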